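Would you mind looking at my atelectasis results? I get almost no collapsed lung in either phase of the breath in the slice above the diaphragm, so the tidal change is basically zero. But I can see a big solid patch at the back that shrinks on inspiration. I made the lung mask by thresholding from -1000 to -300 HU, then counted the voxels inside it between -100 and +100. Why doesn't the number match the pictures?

Your mask excludes the very tissue you're trying to count. It keeps only voxels from -1000 to -300 HU, so nothing between -100 and +100 can be inside it. The few you do get probably come from hole filling or smoothing. The shrinking patch you can see may well be real tidal recruitment.

Make an anatomical mask that includes the collapsed lung. Start with your existing one and extend it by hand to the pleura, following the inner edge of the ribs and leaving out the heart, aorta, large vessels, diaphragm and any effusion. Draw it separately for each phase. Simply raising the threshold will leak into the chest wall, which has much the same density, and hole filling misses patches that touch the pleura. For many frames, try a trained segmenter such as lungmask and correct its output.

Then count voxels from -100 to +100 HU again and overlay them on the image, where they should cover the patch. Report expiration minus inspiration as an area or tissue mass. A percentage of lung area falls on inspiration just because the aerated lung expands.

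Before calling the change recruitment, scroll through neighbouring slices if you have them. At this level, the diaphragm dome can mimic a solid patch, and collapsed lung can slide into or out of the plane. If these are pigs, inspiration tends to bring in denser lung from nearer the hila, which would understate the change. That may not hold everywhere, so check whether the next slice towards the head is denser.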